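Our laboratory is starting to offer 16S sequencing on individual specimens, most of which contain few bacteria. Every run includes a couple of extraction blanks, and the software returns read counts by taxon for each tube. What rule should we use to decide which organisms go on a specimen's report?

Use each specimen's own level of dominant contaminant as its threshold, after confirming that blanks split before PCR share such a contaminant. Report taxa exceeding that level and reject those under roughly 20% of it. Intermediate taxa count as likely only when all blanks lack them.

Simply subtracting the blanks fails because minor contaminants, averaging a copy per reaction or less, reach some tubes and skip others.

When load is low and no contaminant consistently dominates, replicate the PCR and report only reproducible organisms that the controls leave unexplained.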